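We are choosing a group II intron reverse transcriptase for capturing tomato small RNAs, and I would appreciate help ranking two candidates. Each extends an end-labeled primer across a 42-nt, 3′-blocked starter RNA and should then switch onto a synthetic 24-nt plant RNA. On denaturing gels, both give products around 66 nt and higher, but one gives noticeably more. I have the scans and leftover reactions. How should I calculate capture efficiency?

Find out how much of each enzyme's signal contains plant RNA sequence before ranking them. The brighter lane could reflect more jumping onto other starters, at internal sites or at the blocked end. Unannealed primer may also initiate at template ends. Even a 66-nt product can therefore represent no capture.

First, confirm annealing on a native gel, and give each enzyme one control without plant RNA and one without starter.

Next, measure the completed starter copy, including its slightly extended companion band, and every longer region. Excise those regions, amplify without relying on the plant sequence, and collect about 100 independent reads apiece. That gives fractions within roughly ten percentage points, so a close ranking needs more.

Multiply each region's intensity by the fraction of its reads in which a properly primed, complete starter copy continues into plant sequence, and sum. Divide by the unswitched signal plus the summed intensities weighted by the fraction beginning with such a copy, whatever follows. Multiply by 100.

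The evidence for mixed bands comes from one enzyme and this weighting is unvalidated, so check each candidate against its own controls.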